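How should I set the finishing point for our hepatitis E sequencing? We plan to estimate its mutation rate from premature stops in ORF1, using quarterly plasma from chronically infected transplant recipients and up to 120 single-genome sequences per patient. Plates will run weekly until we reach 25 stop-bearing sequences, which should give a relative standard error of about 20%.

That precision belongs to 25 independent occurrences. When observations can descend from one another, a quota may fill with echoes of a few occurrences, and the work ends before the information is in.

In your case, a stop maintained in one patient could advance the counter quarter after quarter. You would finish early, with too high a rate and too much confidence in it. Stops don't always eliminate a genome in vivo: hepatitis C can maintain them, probably through help from intact genomes in the same cell. I can only suspect this for hepatitis E, so check whether repeats span visits and share other mutations.

Set the target at 25 separate mutation events. At your depth and ordinary error rates, the same stop is very unlikely to be sampled from two origins in one patient, except where host enzymes edit. Screen for that first, looking for excess G-to-A at tryptophan codons in APOBEC3 contexts. Keep any affected sites in their own tally, merging repeats only with evidence of common ancestry. After each plate, compare every other stop with that patient's entire record, and advance the counter only for a new position, substitution or clearly separate founder lineage. Add every scored genome to the denominator regardless, and reserve spare plates.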